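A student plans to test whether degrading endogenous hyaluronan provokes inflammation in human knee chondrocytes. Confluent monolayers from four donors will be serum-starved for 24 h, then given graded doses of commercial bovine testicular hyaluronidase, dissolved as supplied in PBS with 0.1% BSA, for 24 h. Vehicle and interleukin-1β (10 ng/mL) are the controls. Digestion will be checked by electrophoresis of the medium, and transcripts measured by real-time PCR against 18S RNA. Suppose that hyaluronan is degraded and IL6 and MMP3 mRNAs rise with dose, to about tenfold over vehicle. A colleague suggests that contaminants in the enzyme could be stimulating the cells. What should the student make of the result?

It helps to follow what goes into the well. Testicular hyaluronidase is usually a partly purified tissue extract, and it can carry endotoxin, proteases and growth factors. Dissolving it as supplied leaves none of these behind, so each rises in step with the enzyme dose. The vehicle covers only PBS and BSA, while interleukin-1β shows only that the cells can respond.

Could there be enough contaminant to matter? As a rough illustration, 100 μg/mL of powder containing 0.01% endotoxin would deliver 10 ng/mL, which can induce IL6 and MMP3 in chondrocytes through TLR4. Serum starvation may blunt that response but cannot be relied on to abolish it. A tenfold rise is well within reach of an impure preparation.

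Meanwhile, the hyaluronan leaves the cell coat and enters the medium as fragments. The gel confirms cleavage but cannot connect it to transcription. The enzyme also cuts chondroitin sulfate, so even a response that requires catalysis need not come from hyaluronan, although this is the lesser concern. By the time RNA is extracted and normalized to 18S, all these routes give the same signal.

Your colleague's objection therefore holds. The result shows that this preparation stimulates chondrocytes, and I think contamination is the likelier cause. The student should assay the lot for endotoxin, then repeat with low-endotoxin recombinant PH20 or purified, hyaluronan-specific Streptomyces enzyme, matched for extent of digestion. The original preparation should also be tested after heat inactivation and with a TLR4 inhibitor. Stimulation that survives heating points to a contaminant, but its loss is ambiguous because contaminating proteins also denature. I would expect clean enzyme to digest the hyaluronan with little or no induction. Only if induction persists with clean, active enzyme should it be attributed to hyaluronan degradation.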